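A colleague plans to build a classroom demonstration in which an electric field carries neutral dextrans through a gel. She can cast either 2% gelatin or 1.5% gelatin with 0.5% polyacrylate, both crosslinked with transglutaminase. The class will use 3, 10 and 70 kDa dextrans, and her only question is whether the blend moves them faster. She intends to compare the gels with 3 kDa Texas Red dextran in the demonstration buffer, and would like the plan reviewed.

Comparing gels with one small tracer is the usual approach, and it can mislead when the resulting ratio is applied to large molecules. In these two gels, a 3 kDa dextran can understate the blend's advantage at 70 kDa about threefold. Labs differ in their results on that size effect, so anyone carrying a ratio across sizes should first check small and large tracers together in their own gels.

Her plan, however, asks only which gel is faster. The blend comes out ahead at 3, 10 and 70 kDa, so a larger tracer would alter the margin without altering her choice.

She should fill at least three channels with each gel and measure their resistance R. With current I and channel length L, the field is E = IR/L. She should then follow the dye front for equal periods with the field on and off, to allow for diffusion, and compare μ = (v_on − v_off)/E.

The plan is sound, and she should go ahead with the 3 kDa tracer alone.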